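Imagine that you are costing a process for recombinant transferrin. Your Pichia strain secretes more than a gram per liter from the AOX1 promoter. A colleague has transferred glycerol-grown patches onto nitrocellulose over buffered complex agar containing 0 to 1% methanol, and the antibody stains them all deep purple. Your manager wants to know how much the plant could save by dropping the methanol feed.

You cannot calculate that saving yet. On these plates, a heavy producer may reach maximum color with no inducer at all. The likely, though untested, reason is that a little derepressed expression builds up on the membrane and saturates detection. It takes a poor producer to show a gradient, at around 0.05–0.2% methanol. So confirm that an empty-vector strain stays pale. Then grow liquid cultures with and without methanol, match their densities, and compare supernatant dilution series by Western blot. Let those yields decide whether a methanol-free fermenter run is worth trying.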